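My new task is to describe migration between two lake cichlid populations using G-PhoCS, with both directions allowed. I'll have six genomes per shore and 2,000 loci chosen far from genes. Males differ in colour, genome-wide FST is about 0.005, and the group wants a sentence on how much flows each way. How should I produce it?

Selection is the obvious objection, but loci far from genes already limit that risk.

What bothers me is letting one calculation vouch for itself. Its samples share a history, so they can agree more closely than fresh attempts would. Directed-attention scores for seeing wholes versus details behave that way: consistent within a session, unreliable a week later, probably because of temporary states.

A chain would be my single session, and I could confidently name the wrong source shore. This FST hints at over one effective migrant per generation (Nm), where G-PhoCS reruns can shift in size and even reverse, probably because the populations have nearly merged.

I'll compare three differently seeded chains without pooling disagreements. If either direction exceeds about 1, my sentence will say "high gene flow of unresolved direction", unless the chains concur and matched simulations correctly distinguish one-way from symmetric migration.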